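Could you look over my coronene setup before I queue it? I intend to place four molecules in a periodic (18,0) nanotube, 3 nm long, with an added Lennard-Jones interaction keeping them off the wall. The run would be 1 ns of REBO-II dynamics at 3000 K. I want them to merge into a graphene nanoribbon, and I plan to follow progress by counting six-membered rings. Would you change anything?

I would change one parameter and add one measurement. With stock REBO-II, the hydrogen bound to your coronene will prevent complete fusion, and in practice extra heat destabilizes the tube.

Set β, the exponent of the attractive C–H term, to 1.54 Å⁻¹ in place of 1.4344. Leave every other parameter alone and keep all the hydrogen in the cell. Your tube, loading and precursor type fall within the conditions where this works.

Resist going higher for good measure. Ribbons form within roughly 1.50–1.56, depending on the precursor, and a cage can appear as early as 1.55, perhaps because too few hydrogens remain to cap the edges.

Your ring count could mistake such a cage for success, so also calculate the guest atoms' mean distance from their best-fit plane. You want many hexagons and a small distance.

The edit takes an isolated C–H bond from about 4.5 to 3.8 eV, so draw no real rates or mechanisms from the trajectory. Queue 1.54, then subtract 0.01 if the carbon curls or clumps, or add 0.01 if hydrogen-rich pieces survive.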